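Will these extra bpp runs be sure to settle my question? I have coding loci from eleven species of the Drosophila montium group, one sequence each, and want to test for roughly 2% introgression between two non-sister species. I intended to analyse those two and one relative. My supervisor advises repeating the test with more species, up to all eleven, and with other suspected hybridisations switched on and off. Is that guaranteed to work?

Yes, it is worth doing, and it will show whether your verdict changes across the analyses you try. No, it is not guaranteed to deliver the true history. It cannot pick the winner in a conflict or tell you the cause, and nobody has benchmarked it against other approaches.

Without it, you could publish a decisive result that depends on your choice of species. In Drosophila coding data with one sequence per species, a weak event can be strongly supported by a triplet and strongly rejected by the whole clade. Adding or removing other gene-flow events can also change the answer. Swapping the third species or adding summary tests is no substitute, since these can all agree while the full analysis rejects the event.

Here is what to run.

1. Randomly divide your loci in two and put one half aside. Fix your priors for all runs.
2. On the working half, fit your triplet, about five species and all eleven. Do not drop the eleven-species run, although at over a thousand loci you should expect it to take several days.
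3. Fit both larger sets with and without the other major hybridisations. Keep the lineages involved even when their events are switched off.
4. Compare the Bayes factors for your event. Above 100 is support, 0.01 or less is rejection, and the range between is inconclusive.
5. If the runs disagree or stay inconclusive, write "unresolved". If they agree, confirm on the untouched half and report that verdict, bearing in mind that all the runs could share a bias.

Should it end up unresolved, reuse your data to try ancestral branches and an unsampled donor, with the recipient's nearest relatives included. After that, consider several phased flies per species, particularly the recipient. Both are leads rather than demonstrated fixes.

Take your supervisor's advice, and claim the 2% only if its support survives every version.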